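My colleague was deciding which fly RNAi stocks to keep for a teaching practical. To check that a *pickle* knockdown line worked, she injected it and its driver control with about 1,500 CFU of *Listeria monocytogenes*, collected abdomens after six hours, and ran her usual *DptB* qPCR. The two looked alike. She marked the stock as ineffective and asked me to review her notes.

Keep the stock for now. At this stage of strong *Listeria* or *Providencia rettgeri* infection, Diptericins can entirely overlook Pickle loss. Rerun the cDNA for *Attacin D* and compute 2^(−ΔΔCt) against the infected driver control.

*Defensin* should also work with *Listeria*, where it relies solely on Imd. If the class switches to *P. rettgeri*, it gains Toll input, which can obscure Pickle's repression of Relish-only transcription. Not every lab finds this pattern, so check that a known derepressed stock shows elevated *Attacin D* before discarding anything.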